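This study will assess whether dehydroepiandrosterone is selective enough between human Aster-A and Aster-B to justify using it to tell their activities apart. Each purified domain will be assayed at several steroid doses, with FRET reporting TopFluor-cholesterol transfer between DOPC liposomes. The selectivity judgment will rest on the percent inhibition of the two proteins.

Steroid will be incubated with liposomes for two minutes before protein is added. This nearly removes the dose-dependent lag that follows premixing either domain with excess steroid, which makes initial slopes exaggerate sustained inhibition. Traces lasting at least ten minutes will be inspected in full. Those without a lag will yield inhibition as 1 − v(steroid)/v(vehicle), using initial slopes minus protein-free slopes. Any others will have lag and steepest slope reported separately. Partial inhibition is expected. Selectivity will be judged only from protein-last runs at matched doses and lipid concentration.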